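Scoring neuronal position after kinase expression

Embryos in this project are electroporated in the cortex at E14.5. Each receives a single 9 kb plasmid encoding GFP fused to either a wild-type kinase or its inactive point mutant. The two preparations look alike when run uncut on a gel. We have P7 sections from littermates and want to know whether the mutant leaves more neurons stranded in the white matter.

1. Check what was injected. In mixtures, larger plasmids favor later-born, superficial neurons, while smaller ones also label deeper neurons, apparently by penetrating the progenitor zone farther. Here, one molecule carries both label and kinase, and both versions have the same mobility, so that bias does not arise.

2. Score every GFP-positive neuron as usual, since fluorescence directly reports the fusion protein.

3. Calculate the fraction in white matter for each brain and compare groups blind, using animals as replicates because cells share a surgery. No mobility correction is needed.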